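How can a full hormone store look empty? In a crab's pericardial organs, ecdysis-triggering hormone sits mainly in small regions that tear away easily during dissection. Assaying many incomplete organs only repeats the underestimate. Replication cannot restore a part of the target that preparation consistently removes.

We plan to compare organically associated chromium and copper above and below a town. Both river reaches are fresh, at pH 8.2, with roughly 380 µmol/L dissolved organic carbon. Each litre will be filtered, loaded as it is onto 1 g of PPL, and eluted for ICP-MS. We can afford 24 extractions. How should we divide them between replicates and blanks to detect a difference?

Before allocating anything, notice that one portion of each sample is kept to speak for the rest. When the discarded portion is of a particular kind, every replicate shares the same gap.

| Role | Crab | River |
|---|---|---|
| Selective step | Dissection | Cartridge loading |
| Lost material | Hormone-rich regions | Charged ligands and their metals |
| False impression | The store has emptied | Neither reach has organic chromium |

At pH 8.2, chromium recovery is so slight that a real difference could disappear into the blank.

A damaged organ can be spotted and excluded, but every cartridge here is affected, so the chemistry must change. In fresh water, loading at pH 2 improves organic retention about fourfold, which more than repays the dissociation of complexes. It delivers tens of times the chromium and around double the copper.

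One reasonable allocation begins with ten extractions: three replicates of one water and two blanks at each pH, acidifying with trace-metal-grade HCl. If these confirm the gain and show acceptable scatter, run five replicates per reach and four blanks, all at a measured pH of 2.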